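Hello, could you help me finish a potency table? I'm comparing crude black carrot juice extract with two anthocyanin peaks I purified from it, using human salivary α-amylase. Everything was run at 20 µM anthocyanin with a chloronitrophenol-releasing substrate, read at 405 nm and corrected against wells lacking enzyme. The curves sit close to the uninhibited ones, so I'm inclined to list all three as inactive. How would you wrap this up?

Remeasure the rates by single-injection calorimetry first. Carrot preparations, purified peaks included, can boost apparent chloronitrophenol release enough to cancel real inhibition, and your correction misses that. Experience varies among labs, so check yours.

At 37 °C, inject amylase to 5 nM into 1 mM substrate with no pigment, then with each preparation at 100 and 20 µM. Record until heat production stops. Calculate rate as 1 mM × baseline-corrected power/total heat. Should inhibition at 20 µM appear only by calorimetry, build your table from those rates.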